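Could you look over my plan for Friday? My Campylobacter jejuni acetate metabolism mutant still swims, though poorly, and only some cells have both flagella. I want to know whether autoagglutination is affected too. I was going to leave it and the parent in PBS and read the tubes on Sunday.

You could wrongly call this mutant normal, because PBS, plain broth and late readings can each hide a partial defect. Suspend both strains and an aflagellate control at OD600 1.0 in Mueller-Hinton broth with 0.002% Tween-20, using triplicate 5 mL glass tubes. Keep them still at room temperature, and read the top 1 mL immediately and on Saturday, at 24 hours. Compare 100 × (initial OD − later OD) / initial OD. The recipe has limited support, so run PBS and plain broth alongside it, and do not treat one negative result as proof of normality.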